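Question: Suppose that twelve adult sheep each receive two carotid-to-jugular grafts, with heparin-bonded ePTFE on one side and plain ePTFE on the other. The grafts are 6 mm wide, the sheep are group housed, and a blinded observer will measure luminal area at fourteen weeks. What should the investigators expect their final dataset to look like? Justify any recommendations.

Model answer: The comparison occupies two parallel pathways that normally compensate for each other. If both become restricted, neither can accept the diverted flow, and a local lesion becomes a problem for the whole organ they serve.

The pathways here are the jugular veins. In goats, engineered and ePTFE grafts alike can narrow them within about four weeks, and bilateral narrowing can cause brain edema requiring euthanasia. A heparin surface cannot be assumed to prevent this, since the narrowing involves tissue growth. The dataset may therefore contain fewer than twelve pairs, with the narrowest vessels missing and luminal area overestimated.

For sheep this remains a suspicion. Results in goats differ between laboratories, and collateral drainage may differ between species.

The investigators should prefer one graft per sheep, sparing the opposite jugular and recalculating group sizes. If pairing is indispensable, they should first follow a small cohort beyond four weeks under agreed neurological humane endpoints. Weekly imaging of both outflow veins, with brain examination after any early death, should reveal whether the hazard applies. Any sheep with narrowing on both sides needs prompt veterinary review for possible brain edema, even with patent grafts.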